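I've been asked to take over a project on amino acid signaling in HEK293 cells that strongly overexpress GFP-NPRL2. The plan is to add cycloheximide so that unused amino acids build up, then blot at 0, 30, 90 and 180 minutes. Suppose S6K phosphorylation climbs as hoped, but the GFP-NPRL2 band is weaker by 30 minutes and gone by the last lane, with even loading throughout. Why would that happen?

The band would fade because this fusion is continually degraded, at least partly by the proteasome, and I would have stopped its replacement. Cycloheximide does that to every short-lived protein.

The rise in phosphorylation is harder to explain. NPRL2 belongs to GATOR1, which inhibits mTORC1, so losing it might contribute, but even the evidence that the two changes go together is thin. Perhaps only surplus NPRL2 without partners is unstable, while mTORC1 responds to accumulated amino acids or to losing another inhibitor, such as REDD1. My four lanes couldn't separate these explanations.

If I want to say anything about native NPRL2, I need to blot it in drug and vehicle samples, alongside phospho-T389 and total S6K, and validate the band by knockdown. An antibody that misses it would settle nothing.

My actual question is about amino acids, though, so I'll first try withdrawing them for 50 minutes and restoring them for 10, without drug, comparing phospho-T389 over total S6K against starved cells. I'll describe the cycloheximide series as a response to translation inhibition.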